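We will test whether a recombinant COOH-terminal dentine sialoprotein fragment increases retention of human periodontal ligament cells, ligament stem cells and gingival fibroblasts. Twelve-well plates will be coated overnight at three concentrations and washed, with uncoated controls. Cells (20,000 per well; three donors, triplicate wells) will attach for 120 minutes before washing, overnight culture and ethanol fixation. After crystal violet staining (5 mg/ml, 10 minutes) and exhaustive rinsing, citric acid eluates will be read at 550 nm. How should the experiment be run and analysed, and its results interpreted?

Crystal violet is a cationic dye that binds nucleic acids and proteins in fixed cells, so eluted absorbance tracks the cell material left in each well. The wash at 120 minutes selects for attached cells, and overnight culture lets them spread before fixation.

The coating could bind some dye too, but after washing it is at most about a molecular layer, whereas thousands of fibroblasts supply micrograms of protein plus their DNA and RNA. Exhaustive rinsing removes loosely held dye, and any serum in the overnight medium will leave a comparable protein film on the control wells. The coating is therefore unlikely to contribute appreciably, and absorbance can be read as retained cells.

We will seed all conditions for a donor from one suspension, distribute treatments across plates, and keep washing, elution volume and elution time identical. Readings will be blank-corrected and kept within the reader's linear range. Triplicate wells will be averaged, leaving three biological replicates per cell type. Log absorbance will be analysed with concentration as a factor and donor as a block, using Dunnett's test to compare each coating with the uncoated control. We will report fold changes with confidence intervals and show each donor's values. Cell types will be compared by their fold changes, because they differ in size and dye uptake.

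Higher absorbance in coated wells across donors, particularly if it rises with concentration or reaches a plateau, will mean that the fragment increases retention. One night allows limited division, so a substantial increase will mainly reflect cells that attached and stayed. A larger response in ligament cells than in gingival fibroblasts, supported by a cell type by coating interaction, will indicate a preferential effect. A flat response will mean that the fragment offers no detectable advantage over uncoated plastic at these concentrations and this attachment time.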